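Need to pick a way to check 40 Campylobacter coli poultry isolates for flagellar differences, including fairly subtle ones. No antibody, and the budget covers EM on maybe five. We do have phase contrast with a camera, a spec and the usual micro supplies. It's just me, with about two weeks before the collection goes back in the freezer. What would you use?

I'd screen all 40 in soft agar, back that up with phase contrast and a flagellar stain, and save EM for the end. Halo size is cheap and quantitative, but also reflects growth and chemotaxis, and can miss structural changes.

Use Mueller-Hinton with 0.4% agar, 25 mL per plate, poured the day before. Suspend overnight growth to OD600 0.1, stab in 1 µL and incubate upright and microaerobically at 37 °C. Measure at about 24 and 40 hours, before halos meet. Put three isolates and one motile reference on each plate, express diameters relative to that reference, and repeat on three days. Include a nonmotile control if you have one.

From the same cultures, record short videos in warm broth, promptly because oxygen slows the cells. Score the fraction swimming and note cell shape. Free tracking software such as TrackMate in Fiji can give speeds for the interesting ones. Check growth in broth for any with small halos.

Use Ryu stain on wet mounts of the outliers and a few normal isolates, scoring 100 cells blind for flagella at neither, one or both poles. Pipette gently, since filaments shear. If the stain works well, extend it to all 40, as it can catch differences that halos miss.

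Autoagglutination is a useful addition if you care about filament surface differences such as glycosylation, though it isn't specific to flagella. Stand suspensions at OD600 1.0 in PBS and read the top at 1, 2, 4 and 24 hours, since late readings alone hide modest differences. Normal settling doesn't prove normal flagella: in C. jejuni, PBS can mask a partial defect that shows at 24 hours in Mueller-Hinton broth with 0.002% Tween-20. That may not carry over to C. coli, so try both media on a few isolates first.

Spend the first week on plates and videos, and the second on repeats and staining. Send the reference and four contrasting isolates for negative stain EM, favouring any whose results disagree. Book it now and ask about fixing samples so they can wait. Throughout, use sweeps of minimally passaged growth, because motility is phase variable and a single colony can mislead you.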